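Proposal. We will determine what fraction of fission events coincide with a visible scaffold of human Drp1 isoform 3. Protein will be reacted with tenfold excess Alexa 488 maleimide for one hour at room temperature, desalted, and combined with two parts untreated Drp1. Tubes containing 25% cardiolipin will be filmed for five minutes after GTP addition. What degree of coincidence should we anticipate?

Review. The event being scored and the signal being matched to it need not come from the same molecules. Where treated and untreated copies of an enzyme are pooled, the untreated ones can sustain the reaction, and harm from the treatment goes unnoticed.

I would thus anticipate cutting by the untreated two thirds, with fluorescence underreporting the scaffolds responsible. Coincidence could come out falsely low, suggesting that fission happens away from scaffolds.

This particular labeling procedure can leave Drp1 with almost no lipid-stimulated GTPase activity at only one dye per monomer, and binding may go too. Reports across laboratories are not uniform, so please add two preliminary tests of the undiluted conjugate. Measure hydrolysis with and without cardiolipin liposomes, alongside wild type, rejecting a ratio near one. Then verify retention on tubes after ten minutes and a wash. Name C-terminal mEGFP as the fallback. Since GFP at either end also compromises Drp1, it must clear both tests before use at 1:1 with untreated protein.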